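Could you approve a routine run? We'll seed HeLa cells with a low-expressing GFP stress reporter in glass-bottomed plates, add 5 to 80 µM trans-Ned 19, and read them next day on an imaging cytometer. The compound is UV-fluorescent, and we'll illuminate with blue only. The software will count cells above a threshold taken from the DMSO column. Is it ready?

One thing gives me pause: the test wells contain a second emitter that the reference wells lack. When a reporter is faint, other light makes up much of the reading, and any change in that light gets blamed on the reporter. Brain slices with a weakly excited voltage indicator can fade surprisingly fast, possibly because the tissue's own glow is what is fading.

In your plate the extra light would grow across the dose series, so unstressed cells could be counted as stressed, in every repeat. In flow cytometry, trans-Ned 19 can add to the GFP signal even with UV excitation off. I can only suspect that it will with your optics.

To settle it, add rows of parental HeLa cells without GFP, covering DMSO and every concentration. Keep incubation, washing and exposure identical. If their brightness stays put, your common threshold is fine. If it moves, take the 99.5th percentile of the parental cells at each dose as the threshold for reporter wells at that dose.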